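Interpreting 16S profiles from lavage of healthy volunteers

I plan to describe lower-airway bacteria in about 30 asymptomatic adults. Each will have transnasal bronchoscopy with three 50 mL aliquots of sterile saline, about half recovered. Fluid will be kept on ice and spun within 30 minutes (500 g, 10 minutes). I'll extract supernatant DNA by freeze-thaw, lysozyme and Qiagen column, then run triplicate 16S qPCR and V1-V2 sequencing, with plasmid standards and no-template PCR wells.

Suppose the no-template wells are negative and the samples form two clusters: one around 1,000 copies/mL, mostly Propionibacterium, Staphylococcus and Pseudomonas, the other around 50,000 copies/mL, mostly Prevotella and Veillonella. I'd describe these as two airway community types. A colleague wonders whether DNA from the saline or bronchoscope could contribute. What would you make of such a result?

Let's follow everything that touches a sample: saline, bronchoscope, tubes, lysozyme, column and PCR mix. Our no-template wells test only the last of these. Sterile means that nothing grows, and sterile fluids and equipment can still carry bacterial DNA.

How much would we need to explain the low cluster? At 1,000 copies/mL and a few 16S copies per genome, we have only a few hundred genomes per mL, or roughly a picogram of DNA. Saline, a reprocessed scope channel and extraction reagents can readily supply that between them. Propionibacterium, Staphylococcus and Pseudomonas are also typical skin, water and reagent contaminants, and the nasal route offers another source of the first two. Wherever the lung contributes little, this background will dominate and look like a consistent community.

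Now we take the high cluster. It is fifty times more abundant and has different taxa, so the same background would account for only about 2% of it. Prevotella and Veillonella are oral anaerobes, which could arrive by natural microaspiration or ride down on the scope. Microaspiration is plausible, but these data can't separate the two routes or show that the bacteria live there. We could therefore get both clusters from one background plus varying amounts of oral material.

So your colleague's concern changes the interpretation. We most likely have one group with little bacterial DNA above background and another with real, orally derived DNA, and we shouldn't call these two airway community types. Before each procedure, we should collect the saline alone and saline flushed through that scope, and process both like lavage, alongside extraction blanks. Nasal and supraglottic samples would help us assess carryover. We can then compare copy numbers and taxa for each person, expecting the low cluster to resemble its blanks, and count only what clearly exceeds them.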